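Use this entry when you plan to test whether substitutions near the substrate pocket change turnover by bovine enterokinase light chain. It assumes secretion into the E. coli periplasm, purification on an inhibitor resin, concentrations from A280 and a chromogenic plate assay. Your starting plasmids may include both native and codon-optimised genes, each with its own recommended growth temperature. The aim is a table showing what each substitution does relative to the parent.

1. Build every variant on the parent's gene version. The same protein made from different codons can differ severalfold in apparent kcat, even after the inhibitor resin.
2. Choose one expression temperature, host, induction and purification for the panel. Apparent kcat can also differ between temperatures, so following each plasmid's recommendation confounds mutation with production.
3. Purify the parent and key variants from at least two separate cultures each. Replicate wells cannot reveal how much batches vary.
4. Tabulate kcat/Km beside kcat and Km. The two constants often move together, so their ratio tends to be steadier.
5. Where possible, calculate kcat as Vmax divided by titrated active sites. A280 counts inactive protein too. Titration corrects for that, but it cannot repair a poor fit or a shifted Km.
6. Remake each key variant and the parent under a second shared condition. Their kcat ratio can reverse even when production is matched.
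7. Attribute a difference to the substitution only when it exceeds the spread between preparations and holds under both conditions. Otherwise, enter it as unresolved.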